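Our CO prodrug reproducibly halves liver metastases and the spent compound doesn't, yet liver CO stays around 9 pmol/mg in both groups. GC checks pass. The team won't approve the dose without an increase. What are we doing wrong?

Probably nothing, apart from asking bulk liver CO to justify the dose. GC measures total CO, including a large endogenous pool, and added CO leaves tissue quickly, so an effective dose may barely move that background. Your spent control supports a CO effect, and I wouldn't escalate to chase this number.

Ask the team now to accept the lowest dose giving full efficacy against spent compound, with evidence of release and acceptable blood carboxyhemoglobin (COHb) and liver enzymes. COHb predicts efficacy poorly, so don't require a rise there either. Liver CO should guide dosing only if it tracks response in your model.

If they want the flat reading explained, the two fixable possibilities are sampling after the peak and, less likely, losing CO during harvest, which GC checks won't catch. Run one time course with three or four mice per point, taking COHb and liver at baseline and about 15, 30, 60 and 180 minutes, adjusted for your release half-life. Keep perfusion consistent, freeze immediately and process cold in sealed vials. Include spent compound and a positive control of inhaled CO, around 250 ppm for an hour.

If inhalation doesn't raise liver CO, check the handling. If the prodrug gives an early peak, sample then. If only COHb rises, you have delivery without measurable liver accumulation. If neither rises, try exhaled CO and measure prodrug and spent product by LC-MS. Expect to see only large rises. Mice needed per group are about 16×(SD/difference)², so detecting 1 pmol/mg with an SD of 1.5 takes 36.

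If their real doubt is mechanism, test a matched analogue that cannot release CO, since the spent compound doesn't exclude activity of the intact prodrug.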